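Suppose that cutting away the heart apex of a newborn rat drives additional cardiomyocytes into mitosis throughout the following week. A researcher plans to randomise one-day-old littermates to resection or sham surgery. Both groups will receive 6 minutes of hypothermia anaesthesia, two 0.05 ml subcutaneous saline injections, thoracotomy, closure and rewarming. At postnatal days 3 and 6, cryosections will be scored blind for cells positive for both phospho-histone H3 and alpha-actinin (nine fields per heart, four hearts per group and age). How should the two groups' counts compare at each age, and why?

The comparison depends on whether the sham pups give you a fair baseline. Chilling, thoracotomy and time away from the dam could alter cardiomyocyte cycling through stress, inflammation or reduced feeding. However, both groups get all of these, along with the same saline, so their shared effects are built into the comparison. To erase the difference, they would have to suppress mitosis almost completely, or push it to a ceiling, two to five days later. That is unlikely after six minutes of cooling and a brief operation. Shams may differ somewhat from untouched pups, but they are the right control for removing the apex.

I also considered what a positive cell represents. Rat cardiomyocytes shift towards binucleation at around day 4, and phospho-histone H3 marks those mitoses too. Shams will therefore have a real background count at both ages, and it need not fall sharply by day 6. This limits claims about new cells being made, but your question concerns mitosis, which the marker does report.

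Dividing fibroblasts and leukocytes near the wound could also be mistaken for myocytes. Requiring the positive nucleus to lie within an alpha-actinin-positive cell should keep that error modest, particularly in comparably placed fields of intact myocardium. It could exaggerate the increase a little, but would not reverse it.

You should expect more double-positive cardiomyocytes in resected hearts than in shams at both day 3 and day 6. Those ages are two and five days after surgery, both within the week of stimulation you have supposed, so injury-driven mitoses add to the normal developmental level each time. The premise doesn't fix the size of the gap or which age will show the larger one. Compare each resected group with its age-matched shams, and read the excess as additional cardiomyocyte mitosis caused by resection.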